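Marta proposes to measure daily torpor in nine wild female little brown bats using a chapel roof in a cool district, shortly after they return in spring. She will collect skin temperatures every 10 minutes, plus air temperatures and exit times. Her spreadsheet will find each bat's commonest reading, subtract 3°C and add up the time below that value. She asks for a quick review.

The spreadsheet assumes that the commonest reading is warm. At cool sites like this, that fails for some wild female little brown bats: they stay cold for days, their cutoffs fall, and cold hours count as normal. Marta should plot each trace with air temperature and exits, marking the mode, pre-exit reading and 80th percentile. She should subtract 3°C only from a value among warm readings, above about 32°C. The percentile also sinks in persistently cold bats. She should flag animals lacking a warm reference and report daily minimum skin temperature for all nine.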